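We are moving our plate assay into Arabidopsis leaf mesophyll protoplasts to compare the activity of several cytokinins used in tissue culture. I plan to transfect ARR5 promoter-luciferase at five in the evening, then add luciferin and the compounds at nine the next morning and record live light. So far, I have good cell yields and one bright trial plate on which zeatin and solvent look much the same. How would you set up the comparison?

Transfect in the morning, and include about 1 µg ARR2 plasmid with 3 µg reporter per 200,000 cells. Add luciferin and begin reading at hour six, then add compounds or solvent at hour seven. In suspension-culture protoplasts, waiting overnight raises basal light and masks most induction, and even an early response is weak without an added B-type regulator. Compare compounds by their ten-hour integrated light minus that of solvent. This timing comes from one dark-grown culture, so first test six- to eight-hour starts with zeatin, with and without ARR2, in your mesophyll cells.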